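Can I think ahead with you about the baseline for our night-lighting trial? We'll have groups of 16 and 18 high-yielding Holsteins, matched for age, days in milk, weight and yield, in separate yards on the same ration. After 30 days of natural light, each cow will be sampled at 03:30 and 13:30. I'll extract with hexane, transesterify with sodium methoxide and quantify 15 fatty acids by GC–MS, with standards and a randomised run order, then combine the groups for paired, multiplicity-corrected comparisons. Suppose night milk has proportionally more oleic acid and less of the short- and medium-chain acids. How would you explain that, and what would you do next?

It helps to picture what the mammary cell is being offered. While the cow eats and ferments her ration, it receives plenty of acetate and β-hydroxybutyrate, from which it builds short- and medium-chain acids. As she rests and eats less, insulin falls and adipose tissue releases more long-chain acids. The cell takes up oleate directly and makes more by desaturating stearate. Her internal clock can reinforce this cycle.

One caution is that milk records the whole period since the previous milking. If your sampling times are the only milkings, the 03:30 milk represents 14 hours, including the afternoon and evening, and the 13:30 milk represents ten, including the hours before dawn. That could appreciably blur or shift the apparent timing, so you can't assign the difference to darkness itself. It still leaves a valid baseline if the schedule stays fixed. Also, because these are proportions, oleic acid could rise simply because the other acids fall.

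I'd also consider the wait after collection. Milk lipase can release short-chain acids, and methoxide does not methylate free fatty acids, so night samples left until morning could lose some. However, a sizeable share of the fat would have to be hydrolysed, whereas promptly chilled milk typically loses roughly a percent or less. Freezing both sets promptly makes this an unlikely explanation.

I would read the result as a real daily shift from mammary synthesis towards preformed fatty acids, most likely tied to feeding and fat mobilisation. Next, record intake timing, milking intervals, milk yield and fat content, so you can calculate each acid's output per hour, and measure plasma non-esterified fatty acids, insulin and melatonin around the clock. Check that both yards show the pattern, then start the lighting treatment with feeding and milking unchanged, comparing each cow's night–day difference with her baseline. Swapping treatments between yards would help separate lighting from yard effects.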